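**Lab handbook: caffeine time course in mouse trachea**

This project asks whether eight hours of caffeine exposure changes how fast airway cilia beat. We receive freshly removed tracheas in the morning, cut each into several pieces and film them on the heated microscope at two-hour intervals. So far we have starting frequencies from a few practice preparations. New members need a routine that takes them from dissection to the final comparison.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Saline alone lets beating stop, and without glucose it slows after two hours. Added calcium, magnesium and buffer are unnecessary for sustaining frequency up to twelve hours.
2. Use this bath throughout, holding at 37–37.5 °C without added CO₂. Cold saline and long refrigeration silence many cells.
3. Pair every caffeine reading with untreated tissue from that mouse at that hour. Frequency rises by around a third in this bath anyway, so baseline comparisons mislead.
4. Film one second at about 300 frames per second for frequency, then ten seconds at 30 for beating-cell counts and 1 µm bead tracks. Damaged tissue can retain normal frequency. Net displacement divided by path length should exceed 0.9 when fresh, while 0.2 suggests Brownian motion.
5. Before real samples, pilot all eight hours beside L-15 with 10% fetal bovine serum. Check drift, flow, viability and pH, because the recipe is only lightly tested.
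6. Supply calcium or buffer when studying effects that depend on extracellular calcium or controlled pH, since this bath provides neither.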